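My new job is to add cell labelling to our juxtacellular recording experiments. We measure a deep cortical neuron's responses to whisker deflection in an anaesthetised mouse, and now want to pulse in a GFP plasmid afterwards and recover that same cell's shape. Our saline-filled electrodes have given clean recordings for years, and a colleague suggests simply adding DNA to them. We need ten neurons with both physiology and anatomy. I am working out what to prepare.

Our clean recordings tell me only that saline is good for finding cells. We have never validated it for plasmid delivery, and I could collect weeks of responses without recovering one neuron. Perhaps the sodium hurts cells once their membranes are permeabilised, though that is conjecture.

So my first job is a batch of internal: 125 mM potassium gluconate, 10 mM NaCl, 20 mM HEPES, 3 mM Mg-ATP and 0.4 mM Na-GTP, brought to pH 7.3 and 290 mOsm. I will add dye and 50–300 ng/µl plasmid, then filter it.

On approach, I will stop at 8–10% over baseline resistance and let off the pressure without sucking. If a cell stays quiet for a minute or two, I will try 2–5 ms pulses of 10–200 nA and move on unless it fires. After the whisker stimuli, I will give a one-second, 50 Hz train of 0.5–2 ms pulses near −12 V.

The case for internal rests on one group's work, so I will perfuse two or three mice after 4–7 days and match cells to my logged depths before scheduling the rest.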